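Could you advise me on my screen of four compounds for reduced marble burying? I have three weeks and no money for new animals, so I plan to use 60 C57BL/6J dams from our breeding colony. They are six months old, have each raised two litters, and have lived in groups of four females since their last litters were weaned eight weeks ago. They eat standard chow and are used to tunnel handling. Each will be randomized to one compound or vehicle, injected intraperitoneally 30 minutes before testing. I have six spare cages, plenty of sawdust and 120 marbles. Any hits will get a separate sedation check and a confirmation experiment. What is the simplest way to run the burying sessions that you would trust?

My first thought is whether former breeders are suitable. Pregnancy and nursing can change digging and nesting, but these females are eight weeks past weaning and share the same breeding and housing history. Estrous stage may add noise, though randomization keeps it from systematically favoring a compound.

Could they bury too little to show a reduction? C57BL/6J mice generally dig readily, and the vehicle group will show whether there is room for an effect. Injection stress is shared with that group. Sedation could certainly mimic a hit, but your separate check addresses it.

That leaves logistics. Sixty mice across five treatments gives 12 per group, and 120 marbles across six cages gives 20 per cage. Using five cages at a time is neater, because each of 12 rounds can then contain every treatment. Four rounds a day would finish in three days. Scent left by the previous mouse could affect digging, but you have enough sawdust to replace it each time.

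I would therefore run the standard test, once per mouse, in the same quiet room at a consistent time of day. Spread cagemates across treatments and rotate treatments among cage positions. Fill each clean cage with 5 cm of fresh, leveled sawdust and arrange 20 washed, dried marbles in a four-by-five grid. Stagger injections to preserve the 30-minute interval, then leave each mouse alone with the lid on for 30 minutes.

Lift her out gently by tunnel, photograph the cage from above, and have someone blind to treatment count marbles at least two-thirds covered. Compare each compound with vehicle using Dunnett's correction, with round as a block.

I am fairly confident that this will pick out large reductions worth confirming, although 12 mice per group may miss modest ones.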